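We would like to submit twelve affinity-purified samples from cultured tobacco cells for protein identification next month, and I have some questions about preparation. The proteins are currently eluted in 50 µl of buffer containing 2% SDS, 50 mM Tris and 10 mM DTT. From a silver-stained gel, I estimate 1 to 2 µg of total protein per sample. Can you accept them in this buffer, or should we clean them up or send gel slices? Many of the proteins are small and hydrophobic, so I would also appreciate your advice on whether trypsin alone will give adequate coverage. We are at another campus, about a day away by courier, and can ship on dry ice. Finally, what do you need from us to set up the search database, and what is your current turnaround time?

Please send the samples in their current buffer, without cleanup. SDS must be removed before analysis, but SP3 bead cleanup handles 2% SDS and 1 to 2 µg of protein well, whereas precipitation or gel extraction risks losing your small proteins.

Trypsin alone will probably miss some, as small hydrophobic proteins have few cleavage sites. I suggest trypsin/Lys-C for all twelve, with a separate chymotrypsin digest where material allows. If you have particular targets, send their sequences so we can check the predicted peptides first. A spare eluate would be useful as a pilot.

Freeze the samples in labelled low-binding tubes and ship on Monday or Tuesday with enough dry ice for three days. Include the gel image and a sample sheet identifying controls, replicates, the affinity resin and any alkylation already performed. If the twelve do not include a negative control purification, please add one.

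For the database, we need the species and cell line (for example, Nicotiana tabacum BY-2), the tagged bait and any other introduced sequences in FASTA format, and any modifications of interest. Please also send any custom protein database, since small proteins are often missing from public annotations.

Turnaround will need confirming against the instrument queue when you book, so please include your intended shipping date and any deadline with the sample sheet.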